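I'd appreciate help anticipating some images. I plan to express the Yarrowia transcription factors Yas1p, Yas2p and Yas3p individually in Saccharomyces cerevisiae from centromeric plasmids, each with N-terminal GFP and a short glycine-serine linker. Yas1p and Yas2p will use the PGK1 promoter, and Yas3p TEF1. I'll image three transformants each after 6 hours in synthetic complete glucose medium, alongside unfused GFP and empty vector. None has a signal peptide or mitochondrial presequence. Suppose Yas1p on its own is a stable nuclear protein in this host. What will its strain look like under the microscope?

I'll follow the fusion from plasmid to image. PGK1 is strongly active in glucose, and six hours is ample for GFP to mature. Centromeric plasmids vary somewhat in copy number and are occasionally lost, so I expect uneven brightness and a few dark cells.

Could N-terminal GFP misdirect the protein? That would matter most if targeting needed a free N-terminus, but there is no signal peptide or presequence to mask. Nuclear localisation signals generally work internally, and the linker provides flexibility, so serious interference seems unlikely.

Next I consider where else the fluorescence could end up. Cleavage could release GFP, but a stable protein with a short linker gives me little reason to expect much. Strong expression could exceed nuclear import or retention, adding some cytoplasmic haze. However, the nucleus occupies only roughly 7% of the cell, so even half the protein there would make it over ten times as concentrated as elsewhere.

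I expect one bright, round or oval green nucleus, roughly 2 µm across, in most cells, with faint cytoplasm and dark vacuoles. Dividing cells may show an elongated nucleus or two. Unfused GFP should fill both cytoplasm and nucleus, while empty vector should show only weak autofluorescence. A DNA stain should coincide with the Yas1p signal.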